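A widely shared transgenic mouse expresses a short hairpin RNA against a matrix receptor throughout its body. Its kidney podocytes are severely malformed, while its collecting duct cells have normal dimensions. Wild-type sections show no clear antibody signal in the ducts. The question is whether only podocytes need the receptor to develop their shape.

Suppose knockdown leaves a fraction r of normal activity, and a cell type fails below its threshold t. Whenever t(duct) ≤ r < t(podocyte), only podocytes fail. Normal ducts therefore cannot distinguish a small requirement from none, however severe the podocyte defect.

Separating those possibilities requires r = 0. Make a germline deletion, verify protein loss by western blot, and remeasure both cell types at matched age and background.

Staining has a detection threshold too, so check duct expression across development with a tagged allele, imaging whole cells.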